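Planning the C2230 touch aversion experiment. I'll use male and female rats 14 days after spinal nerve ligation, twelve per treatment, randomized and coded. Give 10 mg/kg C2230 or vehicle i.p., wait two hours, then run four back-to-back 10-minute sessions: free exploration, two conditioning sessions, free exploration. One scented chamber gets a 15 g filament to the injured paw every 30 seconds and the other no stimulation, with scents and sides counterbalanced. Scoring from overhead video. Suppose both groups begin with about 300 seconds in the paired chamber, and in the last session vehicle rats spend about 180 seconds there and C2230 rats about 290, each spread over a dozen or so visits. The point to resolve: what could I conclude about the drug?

I'll trace the signal from the paw to the video score. The filament excites afferents in the injured limb, the input becomes unpleasant, the rat links that feeling to a chamber, and it later walks away from that chamber. Vehicle rats falling from 300 to 180 seconds show that this chain works. Treated rats lose only about 10 seconds, so the drug interrupts it somewhere.

The signal could get lost at the last step, because a sedated rat might sit wherever it was placed, giving a group mean near 300 seconds regardless of what it felt. That would require marked immobility, and a dozen or so visits in both groups shows that the animals are moving and choosing. I also wonder whether the drug's own pleasant effects could attach to one chamber. However, it is given two hours earlier and is present through both adjacent conditioning sessions, so little should distinguish them. Counterbalancing and the equal baselines deal with scent and side preferences.

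The signal could also get lost in the middle, if the rat feels the pain but fails to learn where it happened. This design doesn't strictly exclude that. Still, the memory only has to last minutes, training and testing occur in the same drug state, and erasing nearly the whole effect would take a substantial deficit in otherwise normally exploring animals. Reduced nociceptive transmission is the more economical explanation for a CaV2.2 blocker. Showing intact conditioning to a nonpainful aversive cue would close that gap if I needed to.

I would conclude that 10 mg/kg C2230 largely prevents touch-conditioned place aversion in nerve-ligated rats about two hours after dosing, most likely by relieving evoked neuropathic pain. I couldn't say whether it reduces the sensory input or its unpleasantness specifically, or whether it relieves spontaneous pain.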